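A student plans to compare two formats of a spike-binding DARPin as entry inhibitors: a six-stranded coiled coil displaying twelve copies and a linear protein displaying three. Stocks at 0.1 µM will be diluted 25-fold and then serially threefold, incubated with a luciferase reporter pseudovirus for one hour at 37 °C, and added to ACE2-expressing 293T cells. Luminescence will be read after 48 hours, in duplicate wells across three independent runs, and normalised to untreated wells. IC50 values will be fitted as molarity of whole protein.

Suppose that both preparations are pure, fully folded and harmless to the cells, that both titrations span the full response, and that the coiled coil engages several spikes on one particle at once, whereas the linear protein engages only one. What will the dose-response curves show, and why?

The IC50 values are expressed per whole protein, and each coiled coil carries four times as many DARPins as the linear protein. Could that be its entire advantage? If every domain acted equally and independently, counting would give a fourfold shift and no more. Here, however, the coiled coil bridges several spikes. Once it is attached, its free DARPins are held at high local concentration near neighbouring spikes, and it can leave only when all its contacts release together. The linear protein gains avidity within a single spike, but lacks these additional anchors. Bridging can improve potency by an order of magnitude or more, so copy number is unlikely to explain the whole difference.

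Both curves will therefore fall sigmoidally from about 100% luminescence towards background, with the coiled coil's curve shifted to the left and its IC50 lower, probably by well over fourfold. The exact shift depends on affinity and geometry. Multiplying the IC50 values by twelve and three gives the per-domain comparison, in which the coiled coil should still lead.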